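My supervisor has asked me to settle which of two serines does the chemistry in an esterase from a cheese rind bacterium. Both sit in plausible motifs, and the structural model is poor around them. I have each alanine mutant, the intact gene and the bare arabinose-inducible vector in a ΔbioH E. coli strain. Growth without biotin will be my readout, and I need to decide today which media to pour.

The standard move is to switch the promoter on and see which mutant fails, but that could leave me with two healthy streaks. Biotin is needed in such small amounts that plenty of a very poor enzyme may do the job.

So I'll let promoter leak supply the protein. My main medium will be M9, 0.2% glycerol, 0.05% vitamin-free Casamino acids, antibiotic and 0.1 U/mL avidin. I'll also pour a version with 0.02% arabinose and a viability version that swaps avidin for biotin, then streak all four strains on each.

The main plate counts only if the intact gene supports growth and the bare vector doesn't. If leak proves insufficient, I'll find the minimum arabinose the intact gene needs.

Whichever mutant fails there is my likely nucleophile mutant, whether or not induction revives it. If both grow, I'll try damping expression with glucose, making sure the intact gene still works.

Before reporting, I'll compare purified mutant and wild-type enzymes over 3 to 100 nM, because plates cannot distinguish lost catalysis from a protein that falls apart.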